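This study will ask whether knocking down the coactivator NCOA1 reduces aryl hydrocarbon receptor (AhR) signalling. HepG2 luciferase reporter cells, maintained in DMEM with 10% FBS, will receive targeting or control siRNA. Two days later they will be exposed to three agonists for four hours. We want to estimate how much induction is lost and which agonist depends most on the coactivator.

**Exposure.** Medium will be replaced at dosing with undiluted adult human serum, and on parallel plates with PBS lacking calcium and magnesium. Both lower the baseline while permitting induction.

**Rationale.** Vehicle wells in medium cannot be assumed to be unstimulated. One HepG2 reporter line is known to read some 200–300 times higher in serum-free DMEM than in PBS, despite dark storage, and 10% FBS suppresses this erratically. At least part of that background is AhR activation, so knockdown could lower the denominator as well as the agonist signal, concealing a real loss.

**Calculation.** For each siRNA, fluid and day, fold induction will be the mean of triplicate agonist wells divided by the matching vehicle mean. The knockdown effect will be fold induction with targeting siRNA divided by that with control siRNA. Vehicle signals will also be reported.

**Decision.** Fluids will be analysed separately because they can reverse reporter rankings. We will name an agonist as most dependent on NCOA1 only if serum, PBS and CYP1A1 mRNA results agree.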